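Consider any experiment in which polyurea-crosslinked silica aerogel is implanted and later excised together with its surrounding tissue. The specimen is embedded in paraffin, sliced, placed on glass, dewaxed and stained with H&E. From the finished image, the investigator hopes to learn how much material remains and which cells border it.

To appear in that image, aerogel must persist in the body, survive processing and cutting, and stay on the glass. Absence therefore implies degradation only if preparation preserved it.

It does survive processing and cutting. However, it readily detaches from poly-L-lysine, silane and Superfrost slides as staining begins, so even an intact implant can yield a blank space.

It follows that the mounting surface must change. Use egg albumin-coated glass, which can hold it through H&E and coverslipping. Since the evidence is slight, verify this by viewing one section before dewaxing and again when finished.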